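**Signals that outlast fixation**

Flow cytometry with antibodies is used to measure the sugar capsule around bacteria. Workers may avoid formalin for fear of spoiling the antibody's binding sites. Yet a loose capsule bearing amino groups can stain strongly with polyclonal serum after fixation, better than on live cells, probably because cross-linking stops it washing away.

The general point is that killing and chemically altering a specimen need not remove the particular feature that an instrument detects.

**Worked case**

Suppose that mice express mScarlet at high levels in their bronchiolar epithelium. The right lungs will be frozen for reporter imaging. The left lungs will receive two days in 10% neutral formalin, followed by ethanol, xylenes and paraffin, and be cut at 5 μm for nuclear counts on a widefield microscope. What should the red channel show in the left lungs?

The reporter corresponds to the capsule, and its ability to fluoresce to the binding sites presumed spoiled. The match stops short of improvement, since paraffin processing can dim reporters considerably. Still, a cell crowded with protein probably needs only a fraction intact, so the bronchioles may well appear red. Assuming darkness would leave the reporter in the left lungs unread.

Highly expressed mScarlet can remain directly visible under these conditions. To see it, dewax in two 3-minute changes of xylene, pass through 95% ethanol, 75% ethanol and water, and mount in aqueous antifade with DAPI, without retrieval. Expose just below saturation, using identical settings for reporter-negative lung. Some laboratories lose even bright reporters in paraffin, so check a known positive against an adjacent immunostained section, and use antibodies wherever the direct signal is doubtful or missing.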